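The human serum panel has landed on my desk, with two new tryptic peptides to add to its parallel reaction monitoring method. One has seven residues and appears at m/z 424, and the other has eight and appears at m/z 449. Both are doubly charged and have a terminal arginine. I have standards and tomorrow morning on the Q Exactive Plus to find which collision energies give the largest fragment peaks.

My first run belongs at direct CE 10, as low as this instrument goes. Translating the usual NCE 27 would put me around 21-22, yet small peptides like these generally perform best at 10-12, probably because harder collisions destroy their useful fragments. Trimming a few units would still leave me too high.

I'll queue 10, 12, 14 and so on, until fragment areas are clearly shrinking. I shouldn't expect a hump. If the first point is highest, I'll report a maximum at the instrument's lower limit. Exceptions exist, so each peptide gets its own curve.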